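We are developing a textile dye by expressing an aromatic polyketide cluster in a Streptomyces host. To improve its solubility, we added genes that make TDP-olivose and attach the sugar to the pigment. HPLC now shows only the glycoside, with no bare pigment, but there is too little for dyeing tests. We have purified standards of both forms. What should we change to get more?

Most people would boost the synthase first. However, sugar genes can depress total production while conversion stays complete. Grow a matched strain without them, then divide your producer's molar glycoside plus bare pigment by that strain's molar pigment. A ratio far below one makes sugar metabolism the priority: identify and delete dispensable pathways competing for TDP-4-keto-6-deoxy-D-glucose, preserving its synthesis. A ratio near one favours synthase work. Such deletions can give around tenfold in E. coli, but transfer to Streptomyces is uncertain, so compare each mutant's glycoside titre with its parent's.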